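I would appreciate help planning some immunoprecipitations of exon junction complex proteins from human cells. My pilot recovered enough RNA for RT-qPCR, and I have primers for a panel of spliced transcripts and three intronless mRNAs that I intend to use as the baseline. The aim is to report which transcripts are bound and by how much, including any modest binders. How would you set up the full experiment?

Take your baseline from a control immunoprecipitation (IP) of each transcript. The subunits eIF4A3 and Casc3 also contact intronless mRNAs, so dividing by those could erase the modest binders you care about.

1. Reserve input from every lysate, then perform specific and control IPs using equal amounts of antibody. Use matched IgG or, for a tagged protein, the tag antibody on untagged cells.
2. Assay the whole panel in each fraction, with no-RT controls. Regard the intronless three as a weakly bound comparison group.
3. Compute percent input = 100 × f × 2^(Cq_input − Cq_IP), where f = input volume / lysate volume per IP.
4. Report specific recovery, control recovery, and their ratio for each amplicon, analyzing logs across biological replicates. When the control is below the quantification limit, use that limit and give a minimum enrichment.
5. Deplete the protein, verify the loss, and repeat against each condition's own input.

Experience varies among laboratories, and some intronless references may add negligible bias. Trust yours as negatives only if they stay near control recovery and depletion does not lower them.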